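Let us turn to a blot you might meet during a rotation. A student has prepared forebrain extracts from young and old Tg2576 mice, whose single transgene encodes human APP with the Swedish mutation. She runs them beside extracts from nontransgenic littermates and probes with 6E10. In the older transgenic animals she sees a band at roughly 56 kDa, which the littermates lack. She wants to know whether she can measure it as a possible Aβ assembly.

Begin by asking what separates her transgenic mice from their littermates, because a blank control lane tells you only that the band depends on something in that difference.

In a model such as 3xTg-AD, the difference includes human tau. That matters because brain lysate from mice with mutant human tau and no human APP can give a 6E10 band at about 55 kDa. The evidence is slight, and cross-reaction with tau is only the proposed explanation. Still, with both transgenes present, you would check by running a tau-only mouse before calling the band an oligomer.

Now look at her animals. They have one transgene, and it encodes APP. There is no human tau to account for, so the littermates are the appropriate genetic control, and she proceeds in the ordinary way.

First, she loads equal amounts of protein from transgenic and nontransgenic mice, matched for age, brain region and extraction. She includes synthetic Aβ to show that detection works.

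Second, she probes a duplicate membrane with secondary antibody alone. An anti-mouse secondary can detect the animal's own IgG heavy chain, which runs close by at about 50 kDa.

Third, she considers other products of APP, since 6E10 recognizes its epitope in the precursor and in some fragments too. An APP C-terminal antibody helps identify these, particularly C99 near 12 kDa.

Fourth, she tests whether antibodies specific for the end of Aβ40 or Aβ42 recover the 56 kDa species. Size alone cannot tell her what it contains.

Finally, she measures the band within the linear range of detection, normalizes to total protein and compares the age groups. If those routine checks support it, she reports an Aβ-containing species of about 56 kDa. She has no reason to order another mouse line.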